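A lysis step is supposed to open bacteria so that a mass spectrometer can survey their proteins. Brief exposure to trifluoroacetic acid does this well for several species. With Staphylococcus aureus, however, you identify far fewer peptides than after beating the cells with beads, possibly because the acid leaves the wall partly intact.

Now take genetics. You can delete E. coli's ability to make diaminopimelate, a wall ingredient, provided you feed it the compound. Try that in Vibrio natriegens and you get no mutants, possibly because the supplement never gets inside.

In each case a chemical proven on one material disappoints on another, and the suspected obstacle is a barrier. Keep that in mind for this problem.

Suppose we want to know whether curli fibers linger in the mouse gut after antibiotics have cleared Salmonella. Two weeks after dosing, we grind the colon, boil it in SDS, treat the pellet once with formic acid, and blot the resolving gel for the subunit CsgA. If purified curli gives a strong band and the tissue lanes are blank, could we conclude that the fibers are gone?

Once again, the chemical has proved itself only on an easy sample, and anything sheltered from it would escape notice. Formic acid corresponds to the lysis reagent or the supplement, and tissue debris may correspond to the bacterial envelope. Fibers that stay whole never reach the resolving gel, so we might announce clearance while curli persists.

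The geneticist can sidestep the barrier by supplying a gene. We have to get the subunits out, and how to do so is a matter of experience: gut curli can withstand one treatment and sit in the well, whereas three release monomer and dimer. So disperse the pellet in 500 µL of 90% formic acid, freeze for an hour at −80°C, and lyophilize for a day, three times over with fresh acid. Transfer the stacking gel as well, and if only the well lights up, give more rounds before scoring that animal.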